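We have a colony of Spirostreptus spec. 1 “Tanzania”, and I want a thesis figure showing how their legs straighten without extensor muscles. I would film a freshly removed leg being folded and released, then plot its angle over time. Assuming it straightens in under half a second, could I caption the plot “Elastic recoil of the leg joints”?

No, because this millipede's joints do not spring back on their own. The fresh leg is fast, probably thanks to trapped hemolymph, but expect it to take several seconds without its coxa. A whole Lithobius forficatus leg gives much the same plot as yours, and its joints really are elastic.

To tell such cases apart, cut midway through the segments on both sides of a joint, keep both openings clear, and bend and release it. Plot that beside the whole leg and the leg without its coxa, and caption the figure “Passive leg extension”.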